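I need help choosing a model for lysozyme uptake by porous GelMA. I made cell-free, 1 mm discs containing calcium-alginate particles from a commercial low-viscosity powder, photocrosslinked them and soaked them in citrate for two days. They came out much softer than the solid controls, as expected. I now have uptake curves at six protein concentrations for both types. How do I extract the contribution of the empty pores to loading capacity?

Before fitting anything, establish that the pores are empty. Citrate undoes calcium crosslinks, but long alginate chains can stay behind, probably caged by the GelMA. Low-viscosity powder may still be about 170 kDa. Leftover alginate is negatively charged and can bind lysozyme, which your model would credit to porosity. Softening occurs even with incomplete removal.

Remake the discs with chains of about 16 kDa. Stir a covered 20 mg/mL aqueous alginate solution at 80 °C for three days, dialyze against water with a 3.5 kDa cutoff, and freeze-dry. Prepare particles and discs as before, leach for 48 hours at 37 °C in 55 mM sodium citrate in phosphate-buffered saline, and rinse.

Labs report mixed outcomes, so verify this with fluorescein-labeled versions of both the heated and original alginate. Image the disc centers before and after leaching. If the heated material lingers, soak longer and check its chain length.

Then repeat the uptake curves and compare porous with solid discs per gram of dry GelMA, remembering that imaging cannot exclude trace alginate.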